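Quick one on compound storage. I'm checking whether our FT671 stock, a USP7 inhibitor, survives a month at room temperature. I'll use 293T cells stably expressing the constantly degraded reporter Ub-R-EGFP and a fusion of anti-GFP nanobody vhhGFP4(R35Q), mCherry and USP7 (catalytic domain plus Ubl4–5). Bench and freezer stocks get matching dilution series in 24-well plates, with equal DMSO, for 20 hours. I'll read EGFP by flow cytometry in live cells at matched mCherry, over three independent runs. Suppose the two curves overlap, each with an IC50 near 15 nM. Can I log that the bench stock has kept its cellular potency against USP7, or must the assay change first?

My signal depends on recruited USP7 rescuing a reporter that would otherwise be destroyed, so active FT671 should lower EGFP. What I'm taking on trust is that the curve would actually move if some of the compound had decayed.

The strongest case against that is titration of an abundant fusion protein, with the midpoint set by the amount of enzyme instead of by affinity. But even then, a half-degraded stock would need twice the nominal concentration to deliver the same active dose. The same holds if uptake, serum binding or a nonlinear reporter response sets the midpoint. Those factors affect the absolute IC50 for both stocks while preserving their ratio. Saturation could conceal a loss at a single high dose, but I have overlapping dilution series with measurable midpoints.

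Could EGFP be falling for some reason unrelated to USP7? General toxicity or optical interference seems a poor explanation at 15 nM, particularly in live cells with equal DMSO. Matching mCherry controls for fusion abundance. The nanobody can affect GFP brightness, and its mutation may alter binding, but both arms share those properties. Inhibition of endogenous USP7 might contribute, though that would still reflect activity against the intended target.

A breakdown product could conceivably inhibit USP7 just as well, but then potency would still be retained, and I'm making no claim about chemical purity. An unrelated activity that exactly replaced the lost inhibition across the whole curve would require an implausible coincidence. So would solvent evaporation precisely offsetting decay, especially with DMSO. The freezer stock's nanomolar response makes it a credible reference, and three independent runs make a lucky dilution error unlikely.

I'm confident the assay answers this question as it stands. I would log that the bench stock retained its cellular potency against USP7 after one month at room temperature, with an IC50 near 15 nM, indistinguishable from the freezer stock across three runs.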